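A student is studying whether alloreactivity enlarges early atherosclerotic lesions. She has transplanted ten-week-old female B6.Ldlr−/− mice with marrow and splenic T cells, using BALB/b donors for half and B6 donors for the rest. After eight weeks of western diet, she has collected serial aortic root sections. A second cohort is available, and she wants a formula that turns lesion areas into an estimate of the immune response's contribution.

The usual estimate subtracts the syngeneic mean from the allogeneic mean, but this also captures inherited differences between the donors' plaque-building macrophages.

Let M be mean area after B6 marrow alone, G the shift from using BALB/b marrow, T the general effect of added T cells, and A their alloreactive effect. Since marrow alone provokes little graft-versus-host disease, an additive model gives these means.

| Donor | Marrow alone | With T cells |
|---|---|---|
| B6 | M | M + T |
| BALB/b | M + G | M + G + T + A |

Her present comparison equals G + A. BALB resistance can apparently make G negative enough to outweigh a positive A, so harm looks like protection.

Her next cohort should include all four groups. Subtracting within BALB/b cancels G and gives the primary estimate, T + A. Subtracting within B6 checks that T is near zero. The difference between these differences is A, tested as the donor-by-T-cell interaction.

Published findings conflict, so she should check G herself using the marrow-only column.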